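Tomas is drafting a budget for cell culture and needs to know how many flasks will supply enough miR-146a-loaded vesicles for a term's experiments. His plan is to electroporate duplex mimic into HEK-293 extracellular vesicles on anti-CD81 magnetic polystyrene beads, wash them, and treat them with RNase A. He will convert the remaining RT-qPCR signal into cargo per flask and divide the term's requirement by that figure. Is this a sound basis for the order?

This calculation would underestimate the flasks needed. Mimic adsorbs to the coated beads and partly outlasts washing and RNase, so Tomas would credit the vesicles with RNA that is stuck to their support.

He should block before adding mimic, using poly(A) carrier RNA in electroporation buffer, initially at 25 µg/mL for 5 minutes at room temperature. Some background remains, so he still needs RNase and an identically treated unpulsed control. He should base the order on the blocked, pulsed sample's signal above that control.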